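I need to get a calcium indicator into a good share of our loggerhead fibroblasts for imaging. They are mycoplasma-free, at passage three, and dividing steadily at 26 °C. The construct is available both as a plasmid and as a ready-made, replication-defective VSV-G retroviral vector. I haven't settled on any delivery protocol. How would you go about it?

Senescence is what people usually fear in primary cultures, but steady division at passage three answers that.

The awkward part is that your cells live far cooler than the cells for which these tools were developed. Moving a method between species can take its working parts out of their effective range. Lipofection labels few loggerhead fibroblasts, which favours the vector, yet that also does poorly at 26 °C, probably because its enzymes are adapted to mammals. Try both in your everyday incubator and you might decide that neither works.

Use the vector, and infect warm while continuing to grow cool. These fibroblasts withstand 12–20 hours at 37 °C, with perhaps a third becoming positive. At biosafety level 2, cover 40%-confluent cells in six-well plates with 1 mL of filtered supernatant and 1 mL of medium, plus 4–8 µg/mL polybrene. After sixteen hours at 37 °C in humidified 5% CO₂, replace the medium and restore 26 °C. Check expression on day three and again towards day seven.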